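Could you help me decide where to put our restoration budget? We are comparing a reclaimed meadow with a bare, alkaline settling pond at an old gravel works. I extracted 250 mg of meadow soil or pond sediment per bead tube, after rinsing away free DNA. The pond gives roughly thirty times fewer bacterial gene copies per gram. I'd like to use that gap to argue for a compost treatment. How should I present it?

First establish that the gap is real. Sediment present during lysis can cost more DNA than its attached cells add, whereas soil often benefits from staying in. Findings vary between labs, so test both materials.

Spike replicates with known amounts of gram-positive and gram-negative cells. Wash, settle solids at 500×g for 10 minutes, and pellet the supernatant at 10,000×g for 30 minutes. Extract pellet, solids and both combined, then divide copies recovered by copies added. Wherever combining does worse than the pellet alone, omit the solids or extract them separately. Remeasure native copies before committing the money.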